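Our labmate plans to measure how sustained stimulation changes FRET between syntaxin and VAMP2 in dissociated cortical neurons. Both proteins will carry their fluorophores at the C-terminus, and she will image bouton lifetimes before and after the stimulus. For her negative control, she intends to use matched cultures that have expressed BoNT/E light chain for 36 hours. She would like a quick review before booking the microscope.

What survives SNARE cleavage depends on where the tags sit. With N-terminal tags, cortical boutons keep roughly half their FRET, so the zero has to come from donor-only boutons. Her tags are C-terminal, however. That pair reports post-fusion complexes, which exocytosis supplies, and BoNT/E brings its signal to about zero in boutons as well as shafts. Her control therefore holds no appreciable binding to subtract by mistake. She should go ahead, fitting both groups identically and comparing her boutons before and after stimulation against the treated ones.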